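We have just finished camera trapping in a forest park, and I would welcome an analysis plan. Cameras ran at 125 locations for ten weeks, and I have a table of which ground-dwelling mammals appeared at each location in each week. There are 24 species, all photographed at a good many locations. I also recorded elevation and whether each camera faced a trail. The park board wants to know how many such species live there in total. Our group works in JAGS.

A quick answer could claim exactly 24 species with great certainty when the chains had merely stuck there, or could dismiss an excellent survey because of its R-hat.

You will estimate richness N by adding all-zero species to a multispecies occupancy model and totalling the binary inclusion indicators. In JAGS, with Beta(0.001, 1) on inclusion, those indicators can mix extremely slowly when few or no species escaped detection. That is where R-hat for N is worst, from over 1.5 to infinity.

Begin by finding out whether you are in that position. Fit a pilot, draw many pairs of occupancy ψ and weekly detection p from its community distributions, and average [1 − ψ(1 − (1 − p)^10)]^125. The result is the expected proportion never photographed.

A value close to zero means you should spend your effort on diagnosis, as a longer run may stick just as badly. Launch chains with few, some and many added species switched on. View their N traces individually, and evaluate hyperparameter convergence as a separate question. If N keeps sticking, tell the board so alongside the number.

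A value beyond about 15–20% brings a different problem. Such sparse data generally converge, but the estimates are wide and frequently too large, so say only that mammals may have been missed.

For the final fit, pair the beta prior with normal priors of standard deviation about 2.25 on the logit-scale community means, which makes runaway intervals less common. Cap N at the known regional fauna, or raise the ceiling until fewer than 1% of draws lie in the highest tenth between the minimum sampled N and that ceiling.

Next, try other priors, and fit with and without elevation and trail placement. Ignoring a relevant predictor can make N both tight and too low. Check the lower tail of detectability, since overstating that tail pushes N up and understating it pulls N down. No check excludes animals that almost never trigger cameras.

If the board really needs only distributions, use a fixed species list, which runs faster.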